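A cell biologist would naturally assume that a drug which stimulates autophagy, the cell's recycling process, must raise its marker LC3. Yet autophagy also consumes LC3. In cells that already recycle briskly, an active drug can lower the marker, and blocking the lysosomes prevents that fall.

A microbiologist might similarly take steady fluorescence in a labelled bacterial wall to mean that the wall is stable. Inside host cells, however, leftover probe can keep entering the wall as quickly as old label leaves, concealing rapid renewal. Both observers have read a balance between two processes as a measure of one.

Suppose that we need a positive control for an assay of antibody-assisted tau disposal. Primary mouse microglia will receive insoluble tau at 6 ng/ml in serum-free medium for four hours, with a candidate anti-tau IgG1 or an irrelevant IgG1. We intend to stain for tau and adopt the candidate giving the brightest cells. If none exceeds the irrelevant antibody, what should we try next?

This plan also infers traffic from a standing amount, and any treatment that hastens removal can shrink that amount while traffic remains heavy. Tau in the medium keeps arriving, like the leftover probe, and tau in the cell is destroyed, like LC3. Dim wells could therefore hold the very control we want.

The direction has to be learned by experiment. In this system, IgG1 that engages Fcγ receptors can lower staining to about 0.3–0.7 of control. Preventing engagement gives roughly twice control, probably because complexes still enter but are poorly degraded.

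Before seeking new antibodies, rescore the existing ones. Divide tau spot area per viable cell by the matched isotype value, and favour the lowest ratios across 0.01–10 µg/ml and three preparations. Then block the receptors with anti-CD16/CD32, starting 1.5 hours beforehand and titrating up to about 3 µg/ml. A rebound argues against the candidate merely hiding tau from the stain. Adopt an antibody that lowers tau and loses that effect under blockade.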